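When laboratory E. coli attaches foreign sugar chains to only a little of a target protein, the quick verdict is that the imported enzymes are poor. Yet deleting the host's leftover surface-sugar genes can get most of the protein modified. A standard strain has a genetic history, which can masquerade as a property of whatever is being studied.

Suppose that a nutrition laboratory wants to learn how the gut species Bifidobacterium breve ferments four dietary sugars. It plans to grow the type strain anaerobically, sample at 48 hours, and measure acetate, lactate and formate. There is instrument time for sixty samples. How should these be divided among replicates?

Replicates all inherit the same history. If this host of the experiment has lost an enzyme, sixty samples will agree on an inability that the species may not share. The cure would then be another strain, as there would be nothing to delete.

For B. breve this is only a suspicion, but a relative justifies checking. The Gardnerella vaginalis type strain, ATCC 14018, secretes no detectable formate, probably through a premature stop in its pyruvate formate-lyase gene, while the isolate UPII 315-A secretes it.

So inspect the relevant genes for breaks first, and spend nine samples on triplicates of the type strain, an unrelated isolate and uninoculated medium. Divide the rest among the sugars and their blanks, using a strain shown to make all three acids.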